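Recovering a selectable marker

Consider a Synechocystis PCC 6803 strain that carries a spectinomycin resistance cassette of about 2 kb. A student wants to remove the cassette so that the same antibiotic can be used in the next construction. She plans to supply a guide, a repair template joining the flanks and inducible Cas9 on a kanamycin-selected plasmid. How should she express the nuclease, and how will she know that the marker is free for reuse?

The cassette's length is the deciding detail. Cas9 given a degradation tag to curb leak makes easy edits in this strain but can fail to delete 2 kb, likely because too little is available once induced. She should omit the tag and use Ptrc, its whole leader and riboswitch B, a versatile arrangement although some sites resist it. After selection without inducer, fresh colonies go onto 0.25 mM theophylline for 10–14 days. Cell death is no measure of removal. She should reuse the marker once PCR of a green colony shows no remaining cassette allele.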